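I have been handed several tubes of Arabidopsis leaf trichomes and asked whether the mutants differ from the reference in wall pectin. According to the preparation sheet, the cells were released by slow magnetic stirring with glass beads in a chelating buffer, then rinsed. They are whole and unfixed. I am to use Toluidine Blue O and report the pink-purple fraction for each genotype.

The stirring decides my timing. Five minutes suits vortexed trichomes, but most of mine would still look clear, probably because intact cells admit dye slowly. I could mistake that for missing pectin. I will mix equal volumes of suspension and 0.02% dye and leave the closed tubes for an hour, dark and at room temperature. That hour is only a starting point, so I will first check 5, 30, 60 and 120 minutes for a plateau across genotypes. Every trichome goes into my denominator, and widespread paleness means staining longer before interpreting.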